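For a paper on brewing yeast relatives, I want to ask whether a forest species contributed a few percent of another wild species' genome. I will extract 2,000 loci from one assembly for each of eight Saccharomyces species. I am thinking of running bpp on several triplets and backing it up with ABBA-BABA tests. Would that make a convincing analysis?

Not by itself. Triplets and summary tests can all endorse a weak event that bpp rejects when given the entire clade. With one sequence per species, both the choice of species and the other exchanges in the model can overturn a decisive result. The evidence comes from one event in Drosophila protein-coding data, but I would check yeast as well.

Draw a random 1,000 loci and settle on one set of priors. Analyse a triplet, about five species and all eight, never dropping the lineages involved. For both larger sets, run one model containing the other major exchanges and one lacking them. Give the eight-species runs priority on your cluster, as they may take days.

Treat a Bayes factor exceeding 100 as support, one at or below 0.01 as rejection, and anything else as undecided. Nobody has benchmarked this scheme against others, and it only tells you whether the answer is stable.

When every run gives the same decisive answer, confirm it with the other 1,000 loci and report it. Otherwise, present the transfer as unresolved.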